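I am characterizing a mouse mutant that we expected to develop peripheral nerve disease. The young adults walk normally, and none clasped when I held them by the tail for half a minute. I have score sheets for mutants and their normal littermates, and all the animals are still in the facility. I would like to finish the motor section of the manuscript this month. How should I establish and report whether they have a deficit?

The customary half-minute hold detects severe disease, but it ends long before a subtle deficit may show. An affected mouse can look normal through the second minute and then slowly bring its legs inward. Most normal littermates keep theirs apart for six minutes.

Before writing "no deficit", get approval to film a full six-minute tail suspension, without breaks, for each animal. Use a stationary mount and a clear view of the abdomen, and halt for distress. Settle your landmarks and frame sampling, code the videos, and calculate each mouse's mean angle between the hindlimbs during 1–2 and 4–5 minutes. Test the genotype difference in both periods, giving priority to the second. A negative late-minus-early value indicates closing.

Support for those exact periods is limited, so also chart the whole time course. Your controls supply the normal range, and if many close, investigate the rig and genetic background. Back up any narrowing with nerve conduction and rotarod tests. If none appears, report how long you watched, without claiming that neuropathy is excluded.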